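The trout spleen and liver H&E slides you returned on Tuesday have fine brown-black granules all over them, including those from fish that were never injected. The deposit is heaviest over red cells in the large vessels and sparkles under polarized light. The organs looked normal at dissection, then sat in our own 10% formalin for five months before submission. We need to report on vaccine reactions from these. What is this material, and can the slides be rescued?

This is almost certainly formalin pigment (acid hematin), and yes, the slides can be rescued. It forms when hemoglobin reacts with acidic formalin, typically after long storage in unbuffered fixative. That explains its concentration over red cells, the birefringence and its presence in uninjected fish.

The cleanest fix is to have us recut the blocks. The sections are dewaxed, taken to alcohol, treated with saturated alcoholic picric acid for 15 minutes to a few hours, then washed thoroughly and stained. Existing slides can be treated likewise once the coverslips are soaked off in xylene. Alcoholic ammonia also works, but is more likely to lift sections, so charged slides help. We would try one heavily affected spleen first and confirm clearance under polarized light.

Hold off scoring pigment until then, because trout spleen normally contains melanin and some hemosiderin. Neither is birefringent, and both should survive treatment. Perls' stain turns hemosiderin blue if you need to separate them. Have control and vaccinated tissues treated identically, and report the deposit as a fixation artifact. Inflammation and granulomas should remain readable.

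Move any remaining wet tissue into 70% ethanol now. Next time, fix in ten volumes of neutral buffered formalin for 24 to 48 hours, then submit it or store it in ethanol.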